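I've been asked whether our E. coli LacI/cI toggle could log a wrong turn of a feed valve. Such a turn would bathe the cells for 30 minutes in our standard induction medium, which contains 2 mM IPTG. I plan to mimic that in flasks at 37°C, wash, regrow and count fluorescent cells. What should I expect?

One customary strength will decide a yes-or-no question. That can mislead, since a response under threshold looks like no capacity at all. An antibody that recognises a receptor variant on donor immune cells can barely stain engineered cells carrying it, probably because they display less. Likewise, this toggle can miss a half-hour pulse at 2 mM and record it at 10 mM.

But to be misled, I'd have to extend my negative to doses I hadn't tried. The valve can deliver only what is in the medium. Success at 10 mM would not make these cells a useful logger.

I expect few or no switched cells, since 2 mM usually takes hours. I'll run the test as planned, with the usual uninduced and long-exposure controls, wash twice, allow several doublings, and report the fraction switched by 30 minutes at 2 mM.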